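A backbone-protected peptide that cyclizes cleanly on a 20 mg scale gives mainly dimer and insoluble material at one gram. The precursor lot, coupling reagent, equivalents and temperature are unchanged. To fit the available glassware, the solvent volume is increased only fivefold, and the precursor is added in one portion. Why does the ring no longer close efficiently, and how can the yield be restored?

The reaction is ten times more concentrated, because fifty times the material is in only five times the solvent. Cyclization is first order in precursor while dimerization is second order, so dimer and insoluble oligomers now win.

Restore dilution by slow addition. Put the coupling reagent and base in most of the solvent, then add the precursor by syringe pump over 8 to 12 hours with good stirring. Prefer PyAOP or PyBOP, since excess HATU or HBTU can cap the amine, and feed reagent from a second syringe if it degrades during the run.

Try 100 mg first, checking by LC-MS and slowing the feed if linear peptide accumulates. If dimer persists, return to the original concentration in several batches. The dimer already formed cannot practically be recycled.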